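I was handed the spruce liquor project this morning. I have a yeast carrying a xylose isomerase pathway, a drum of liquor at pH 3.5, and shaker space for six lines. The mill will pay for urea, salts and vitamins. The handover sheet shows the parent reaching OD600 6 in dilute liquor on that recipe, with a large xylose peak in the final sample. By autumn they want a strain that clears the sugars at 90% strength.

The natural first move is to passage everything in the mill's recipe, since that is where the strain must work. But what would win in those flasks? Xylose comes after hexoses and acetate, and my cultures quit before finishing it. I would probably spend months rewarding survival and quick starts while the xylose sat there.

I need the cells to grow through that last phase. Four lines will get 10 g/L yeast extract, and two will stay on the mill's supplements. I'll transfer as growth flattens, checking that the xylose has gone. I'll also reseed at OD600 0.1 at most, however tempting a bigger inoculum looks, because dense cultures can cope without changing. When lag and yield settle, I'll raise the liquor.

Could I end up with yeast that need extract? Some may, so isolates from all six lines must face 90% liquor on the cheap recipe. Leftover xylose and biomass will decide, ahead of lag.

This rests on little evidence, and I can't assume nitrogen is the limitation. My two mineral lines will help show whether enrichment mattered.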